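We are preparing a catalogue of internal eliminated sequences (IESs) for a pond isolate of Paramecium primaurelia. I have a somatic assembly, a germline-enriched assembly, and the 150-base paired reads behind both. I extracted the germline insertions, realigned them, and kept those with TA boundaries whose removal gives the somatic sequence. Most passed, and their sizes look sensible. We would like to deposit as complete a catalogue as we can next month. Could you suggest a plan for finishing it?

Retrieve the insertions you rejected and test whether each is two IESs side by side. When only a few retained bases separate two elements, the aligner merges them into one gap. Your filter cuts between the outer TAs, wrongly removing the spacer and one retained TA, and generally throws both elements away.

1. Recheck the rejects at all equivalent gap placements. Accept any that one TA-bounded deletion explains, and hold the rest.
2. Map the germline-enriched reads to the somatic assembly and find positions with excess alignment ends. Do not require TA, because its frequency is your quality check. Nearly all good sites should have one.
3. Compare these positions with your accepted calls. Wherever only the reads indicate a site, fetch the rejected insertion or reassemble locally.
4. For every unresolved candidate, find two nearby TAs at the somatic junction. Search within the germline segment for those TAs with the identical spacer between them. Try spacers from one base up to the shortest spacing your aligner reliably resolves.
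5. Accept a split if both parts are TA-bounded, both reach your confident set's minimum size (about 26 bp, counting one TA), and deleting both restores the somatic sequence exactly. Their lengths must add up to the net insertion length. Enter two IESs, and flag sites with several possible splits.
6. Require reads across the spacer and outer junctions, since AT-rich DNA readily gives chance matches. Amplify and sequence a sample of discordant sites from a fresh DNA preparation.

The first pass probably misses a few percent of IESs, but the share due to pairs is unknown and the splitting procedure has not been benchmarked, so your amplicons matter. Estimate sensitivity against any previously cloned IESs, bearing in mind that a small set may include no pairs. Score nested elements separately, as they require excision intermediates or a line retaining the outer element.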